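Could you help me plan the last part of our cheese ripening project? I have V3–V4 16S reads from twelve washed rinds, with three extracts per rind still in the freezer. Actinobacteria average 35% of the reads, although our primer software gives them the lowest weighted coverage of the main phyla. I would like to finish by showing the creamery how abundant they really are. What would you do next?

Run qPCR for Actinobacteria, the other main phyla and total bacteria on those frozen extracts, and be prepared for an answer on either side of 35%. Even a poorly covered phylum becomes inflated when it outamplifies the rest of the rind community. For each extract, divide phylum copies by total copies, then divide read share by the result. Ratios clearing one by more than replicate scatter suggest overcounting, and those similarly below suggest undercounting. Rescore the primers by raw mismatch number too, as this may fit better than weighting, though evidence is modest. Confirm surprises with a mock community, because qPCR can also mislead.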